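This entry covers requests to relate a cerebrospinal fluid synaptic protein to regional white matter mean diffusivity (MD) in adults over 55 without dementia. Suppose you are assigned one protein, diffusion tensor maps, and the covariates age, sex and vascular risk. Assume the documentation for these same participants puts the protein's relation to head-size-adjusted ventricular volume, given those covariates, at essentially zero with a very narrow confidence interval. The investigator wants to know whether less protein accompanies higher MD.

Use the standard regression for this request. For VGF, NPTX2 and GluA4, associations with MD in older adults generally weaken when ventricular volume is included, and we normally report models with and without it. That shift requires ventricular volume to be related to the protein after the covariates are accounted for. Here it is precisely shown to be unrelated, so it cannot be producing the slope.

1. Use the participants and covariates named in the documentation. The statement about ventricular volume applies to that sample and model, and its narrow interval is what makes it useful. A merely nonsignificant result would not be enough.

2. Review the assay quality controls and inspect the diffusion images for motion, distortion and poor registration. Ordinary measurement faults can still blur or bias an estimate.

3. Extract average MD from the prespecified regions using the lab's usual white matter mask. Fixing regions in advance keeps the results from steering the selection.

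4. For each region, regress MD on protein, age, sex and vascular risk. No ventricular term is required, because a variable unrelated to the protein given those covariates leaves its coefficient essentially where it was.

5. Plot residuals and look for influential participants. A curved relationship or a few extreme concentrations can make a single straight-line slope misleading.

6. Apply the planned correction for multiple regions, since testing many of them increases the chance of a false positive.

7. Give each protein coefficient with its confidence interval and units. Describe it as a cross-sectional association, because one visit cannot establish which change came first.

8. Cite the documented protein–ventricle estimate and its interval in the methods, so that readers can see why a single model suffices.

Send the investigator the usual estimates as the final results.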